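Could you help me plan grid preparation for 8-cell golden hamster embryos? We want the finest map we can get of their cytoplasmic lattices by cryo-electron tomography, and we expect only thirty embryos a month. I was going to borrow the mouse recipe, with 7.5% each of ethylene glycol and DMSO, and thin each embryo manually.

Separate the blastomeres and automate milling. Mouse blastomeres vitrify at 2.33% each, giving more lamellae per embryo and clearer images than whole embryos, though the dose's role in that clarity is unproven.

For hamsters, check that reaggregated cells form blastocysts as well as undissociated, zona-free controls do. Then split one batch between 2.33% and 7.5%, match milling, thickness and imaging, and judge ice and ribosome contrast blind. If the lower dose crystallizes, try 3.5%. If contrast ties, keep whichever vitrifies reliably. If 2.33% is vitreous and consistently clearer, adopt it.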